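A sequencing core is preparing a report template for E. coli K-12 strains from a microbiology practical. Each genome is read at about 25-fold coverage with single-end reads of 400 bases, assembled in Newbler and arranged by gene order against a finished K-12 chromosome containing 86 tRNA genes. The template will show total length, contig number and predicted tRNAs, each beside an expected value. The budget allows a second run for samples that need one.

Question 1. What expected tRNA value belongs in the template?

Answer. Enter about 46, with a working range of 39–53. This range is only a starting point, so run several trusted assemblies through the identical pipeline and centre it on their median. State whether all contigs or only the arranged sequence are scanned.

Question 2. Why is it not enough to take 86 and remove the duplicate copies?

Answer. That assumes each repeat collapses to one surviving copy. In practice, a tandem array too long for a read to cross tends to be lost altogether, along with most tRNAs inside rRNA operons. The right estimate subtracts every gene at those loci. They occupy so little DNA that total length still looks normal.

Question 3. Should a low tRNA count trigger the second run?

Answer. It should not, because additional 400-base reads fail at the same repeats. Use contig number to judge depth. Align an outlier to the reference first, accepting gaps at shared repeat breaks and investigating isolated tRNAs absent from unique sequence.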